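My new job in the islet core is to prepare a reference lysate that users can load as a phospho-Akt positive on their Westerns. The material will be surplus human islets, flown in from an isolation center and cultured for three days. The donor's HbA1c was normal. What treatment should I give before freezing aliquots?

Plain IGF-1 is tempting, but a normal HbA1c does not guarantee responsive islets. Transported preparations are frequently insulin- and IGF-1-resistant, partly because sustained mTOR/S6K1 activity inhibits IRS proteins. I could end up banking baseline lysate.

To release that brake, I'll give MSDC-0160 together with IGF-1 (100 ng/mL) for 90 minutes, keeping serum present. Since published experience is mixed, I'll first compare vehicle, single agents and the pair on small portions. Of 10, 20 and 50 µM sensitizer, I'll take the lowest that clearly beats ligand alone at Thr308 and Ser473, normalized to total Akt.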